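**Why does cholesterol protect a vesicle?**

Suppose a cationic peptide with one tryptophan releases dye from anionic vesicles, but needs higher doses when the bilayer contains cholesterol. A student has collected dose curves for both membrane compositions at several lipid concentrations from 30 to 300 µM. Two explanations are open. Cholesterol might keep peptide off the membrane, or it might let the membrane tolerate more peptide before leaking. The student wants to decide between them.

The decision requires plotting leakage against bound peptide per lipid, x. Everything therefore rests on measuring x independently of leakage.

Equi-activity analysis seems to offer a shortcut. The total peptide P producing a chosen leakage is fitted against lipid L as P = x(L + W/K), where K is the partition coefficient and W is the water concentration, 55.3 M at 37°C. However, a straight line does not validate these parameters. K obtained this way can be severalfold above that from tryptophan emission. The evidence is too sparse to assume an equal discrepancy in both membranes, so it cannot be trusted to cancel.

Instead, prepare dye-free vesicles of each composition across the peptide and lipid concentrations incubated, before any dilution. Retain the original buffer, temperature and incubation time, noting that equilibration may take an hour. Excite the stirred samples at 280 nm, record entire emission spectra, and subtract the corresponding vesicle blanks.

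Fit a lipid-free reference of known concentration with a log-normal band, ordinarily centered near 355 nm. Resolve each sample into two such bands. One retains the reference position and width, with adjustable amplitude. The other represents bound peptide and has adjustable amplitude, position and width. The free concentration F is the reference concentration multiplied by the fraction of reference amplitude remaining in the free band. Then x = (P − F)/L and K = xW/F.

A credible result has x between zero and P/L and a blue-shifted bound band, typically at 330–335 nm for buried tryptophan. Without a shift, the method fails. Dynamic light scattering should exclude aggregation at the working concentrations.

Assign x to each leakage point by interpolation, since K may vary non-monotonically with either concentration. If the two membranes' curves now coincide, reduced binding accounts for the protection. If the cholesterol curve still lies at higher x, that membrane tolerates more bound peptide. Both effects may contribute.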